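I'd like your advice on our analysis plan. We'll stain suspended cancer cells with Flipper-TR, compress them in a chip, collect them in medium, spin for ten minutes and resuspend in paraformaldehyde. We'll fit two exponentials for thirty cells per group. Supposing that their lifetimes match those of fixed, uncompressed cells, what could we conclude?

Your protocol contains a harsh step that would be easy to blame for a blank result. Such steps are often innocent, since what an instrument needs can withstand a good deal. Alkali unzips DNA, for example, yet some cleaned alkaline extracts somehow work in sequencing preparations that require double strands.

You might similarly blame paraformaldehyde and abandon a usable method, or else decide that compression does nothing. Neither follows, because your spin gives living cells enough time to recover.

An elevated Flipper-TR lifetime can persist through fixation if you catch the cells while they are perturbed. That rests on one cell line, so check yours. Keep the live staining, but fix one aliquot straight from the outlet and another ten minutes later, using 4% paraformaldehyde for 15 minutes throughout. Add an identically fixed pair in full-strength and half-strength PBS, catching the latter while swollen. If that pair separates, a flat immediate sample means no detectable change at that moment. If it doesn't, fix sooner or image live.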